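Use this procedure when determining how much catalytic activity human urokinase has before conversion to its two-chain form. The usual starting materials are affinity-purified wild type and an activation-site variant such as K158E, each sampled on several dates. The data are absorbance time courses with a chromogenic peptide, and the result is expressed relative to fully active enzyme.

Keep every stock, including K158E, in 10 mM benzamidine, and remove it only immediately before measuring. Urokinase appears to cleave the mutated site that plasmin cannot, so ordinary refrigeration produces activity easily mistaken for the zymogen's own.

1. Add the inhibitor in phosphate-buffered saline, pH 7.4, as soon as dialysis ends, because it cannot undo earlier cleavage.
2. Concentrate the day's aliquot first, while it is protected. Then remove benzamidine by size exclusion so that it cannot suppress the signal.
3. Promptly assay 100 nM protein with 50 µM S-2444 at 37 °C, including a blank and a two-chain standard. Discard leftovers, since cleavage can resume.
4. Compare reducing and nonreducing gels. Bands appearing near 36 and 24 kDa on reduction reveal activated enzyme, which the column cannot separate.
5. Compute the apparent active fraction, f = v(KM + S)/(kcat × E × S), using the blank-corrected rate v, total enzyme E, substrate concentration S, and the standard's constants.
6. Track f from purification onward, because evidence for mutant activation is thin and lasting protection is unconfirmed. Retire any batch whose increase exceeds replicate error.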